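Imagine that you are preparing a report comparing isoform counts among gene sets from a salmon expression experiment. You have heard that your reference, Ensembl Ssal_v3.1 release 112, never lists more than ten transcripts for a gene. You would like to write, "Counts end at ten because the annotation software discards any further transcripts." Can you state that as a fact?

Question 1. How much of the sentence is established?

The counts do end at ten in that release. A software cap is a possible explanation, but limited transcript evidence or strict quality filtering could also account for it, so the cause cannot be given as fact.

Question 2. What should you examine before writing?

Build a table of distinct transcripts per gene from the whole, unfiltered GTF and inspect its upper end. Then search the pipeline documentation for a stated limit, or look up the top genes in RefSeq. Extra transcripts there would argue against ten being a biological limit, without proving why Ensembl lists fewer.

Question 3. What belongs in the report while the cause is unsettled?

The handling is the same under each explanation, because annotated counts do not establish how many isoforms a gene produces. Keep the top genes in the figure and write, "Annotated counts stop at ten, possibly because of a technical cap, although limited evidence or filtering could also explain this. We show these genes as 'ten or more' and give their fraction in each set."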